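A mosquito kept at 30°C can have malaria cysts on its gut and never get parasites in its salivary glands. The cysts may be cleared or fail to burst. Either way, counting them greatly exaggerates how many insects become infectious in the heat.

I also read that Bacillus spores carrying a plasmid for a fluorescent coat label are often dark, although almost all keep its resistance gene. The explanation isn't known. What connects the two is that a necessary early step gets accepted as evidence of the last.

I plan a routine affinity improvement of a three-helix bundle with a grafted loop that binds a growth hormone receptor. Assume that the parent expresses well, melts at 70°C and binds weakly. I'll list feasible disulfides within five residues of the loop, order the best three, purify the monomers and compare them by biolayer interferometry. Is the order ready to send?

My five-residue limit assumes that everything outside it is already right, on the strength of a melting curve. But clearing one hurdle says little about a higher one. Folded protein is my equivalent of cysts or resistance, and protein posed for binding is my equivalent of infected glands or fluorescence. If I overestimate that second population, I'll accept a modest local gain as the best available.

The match is only in the logic. Those fields need to measure the endpoint, whereas I already intend to. My gap is that I can't measure a variant I never order.

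So the list must change. Even with a parent melting near 70°C, a distant scaffold-only disulfide can gain more than an order of magnitude in affinity and beat the adjacent ones, probably through helix realignment. It's a thinly documented effect, but worth one slot. I'll keep a junction pair, include a pair from the loop to the third helix, and add one joining the far ends of the loop-bearing helices, with Cβ atoms 3.5–4.5 Å apart. All three will be titrated beside the parent.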